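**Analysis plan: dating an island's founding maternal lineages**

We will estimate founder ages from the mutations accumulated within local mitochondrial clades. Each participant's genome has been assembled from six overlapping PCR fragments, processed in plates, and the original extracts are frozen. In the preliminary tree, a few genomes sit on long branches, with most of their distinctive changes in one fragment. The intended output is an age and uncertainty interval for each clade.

Fragments from different people can create false mutations and distort ages, so dating will follow these checks.

1. We will list each genome's differences from the reference, identify its best-fitting lineage, and record extra variants and absent markers.

2. We will seek a second lineage explaining those discrepancies, including among our laboratory's samples, and see whether the switch follows fragment boundaries.

3. Coding transversions and indels will score 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Omitting private variants, we will sum conflicts against each lineage and keep the smaller total. We will investigate from 3 and treat 6 as strongly suggesting a mosaic. These thresholds have limited validation, so retesting will decide.

4. Most importantly, we will retest both sides from the original extract. Although usually the intruder, the odd fragment may be the participant's only contribution, so reproducing it cannot validate the genome. We will re-amplify and sequence all of it, including overlaps, and read distinguishing sites in at least one freshly amplified majority fragment, or every fragment where DNA permits. Old products would carry any swap forward.

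5. Each new fragment will be classified independently. An odd fragment that changes to match the confirmed majority will be replaced whole. If it reproduces and the majority changes, we will resequence everything. Private variants will be accepted when both sides reproduce and fit one lineage. Persistent conflict will prompt checks for contamination or nuclear copies.

6. We will verify expected markers and raw-read agreement in overlaps, without patching individual sites. We will search for donors, including near-identical genomes in the batch, and check them for reciprocal swaps.

A lone recurrent substitution is weak evidence, and oddities shared by unrelated samples may be sequencing artifacts. We will date the rebuilt tree, noting that low scores can miss exchanges involving short fragments, close relatives or poorly characterized lineages.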